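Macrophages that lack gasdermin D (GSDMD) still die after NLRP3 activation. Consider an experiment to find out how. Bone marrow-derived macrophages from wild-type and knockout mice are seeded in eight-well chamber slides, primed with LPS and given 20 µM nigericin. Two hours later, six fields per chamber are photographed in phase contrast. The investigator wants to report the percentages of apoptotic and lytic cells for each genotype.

These photographs can give the wrong answer. Nigericin can leave knockout cells swollen despite active apoptotic caspases, probably through its own osmotic effects. When shape is the readout, use 5 mM ATP, with which knockouts typically shrink and fragment while wild-type cells swell.

Prime with 100 ng/mL LPS for three hours. Two hours before stimulation, add a fluorogenic caspase-3/7 (DEVD) substrate and 0.1 µg/mL propidium iodide (PI). Record a baseline, add ATP, and image immediately and every few minutes, continuing beyond two hours. Include an ATP-treated, NLRP3-inhibited chamber, and disregard transient blebbing.

Pyroptotic cells also cleave the substrate, so positivity cannot identify apoptosis. Instead, calculate for each cell:

Lag = PI onset time − DEVD onset time.

The spread of wild-type lags defines what counts as simultaneous. Shrinkage and fragmentation with a clearly positive lag indicate apoptosis, even if lysis follows. Swelling with simultaneous signals indicates primary lysis. Conflicting cells are ambiguous.

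Results vary among laboratories, so check both triggers in your own cells against blots for cleaved caspase-3 and caspase-8.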